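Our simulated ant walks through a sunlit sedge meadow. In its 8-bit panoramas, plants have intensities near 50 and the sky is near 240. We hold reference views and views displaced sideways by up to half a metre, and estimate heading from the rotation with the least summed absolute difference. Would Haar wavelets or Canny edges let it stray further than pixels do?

Start with what each pixel pair costs. Sky on sky costs nothing, and two leaves at 40 and 60 cost 20. Sky on leaf costs |240 − 50| = 190, so silhouettes weigh heavily. A sideways step d shifts a plant ahead at distance r by about d/r radians. The heavily weighted outlines are therefore least trustworthy when close.

A Haar detail subtracts neighbours, giving 240 − 240 = 0 across open sky. Canny also returns zero there. To separate this effect from feature extraction, define for both views

I′ = 0 inside the renderer's sky mask, and I′ = I elsewhere.

The silhouette cost drops from 190 to 50, while leaf differences survive. At 1°/px, such a change can bring pixels from around the bottom to alongside edges and beyond wavelets. Hence an encoding must beat I′ to count as better than intensities.

The d/r relation also favours distant plants, which appear as fine detail. Expect wavelets to help near 0.5°/px and to lose their lead with blurring.

This argument does not guarantee a ranking. Test I, I′ and both encodings at 0.5, 1, 2 and 4°/px, reporting where 10% of locations exceed 22.5° of error.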